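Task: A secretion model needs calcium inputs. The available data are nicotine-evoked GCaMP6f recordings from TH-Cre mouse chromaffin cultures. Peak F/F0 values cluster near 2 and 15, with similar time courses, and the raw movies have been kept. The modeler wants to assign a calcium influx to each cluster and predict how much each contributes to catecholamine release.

Remedy: Before assigning influxes, plot the ratios against background-subtracted resting brightness at matched settings. TH-Cre labeling can be patchy, and barely fluorescent cells can give severalfold smaller ratios with normal kinetics, possibly because autofluorescence dominates F0. If the low cluster is dim, two influx values could turn an expression difference into a false secretion difference. In that case, take model amplitudes from the bright cells, state that restriction, and report the dim cells separately without pooling. The supporting evidence is limited, so check expression with GFP immunostaining.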